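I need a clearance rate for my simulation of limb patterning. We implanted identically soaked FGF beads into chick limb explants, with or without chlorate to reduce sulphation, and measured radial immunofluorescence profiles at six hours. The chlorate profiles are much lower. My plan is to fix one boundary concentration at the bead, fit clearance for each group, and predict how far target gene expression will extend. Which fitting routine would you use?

Test that shared boundary concentration before choosing a routine. Altered tissue can deplete a bead, and your fit would then count missing supply as faster clearance, carrying the error into every predicted expression domain.

Fix parallel cultures at one, two, four and six hours. Measure a thin band just inside each bead's rim at a common, unsaturated exposure, and measure the tissue separately in 10 µm rings. Subtract blank-bead backgrounds and use one shared intensity scale. Compare rim signals across treatment and time by two-way ANOVA with confidence intervals.

If the beads match throughout, a shared boundary is reasonable. If they diverge, report that and fit only the earlier, matched times, when the chlorate profile might even be the higher one. Do not simply divide by the six-hour bead signal, since the tissue also holds protein released earlier. Use steady-state equations only where successive profiles agree within a group.

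Whether chlorate depletes your beads needs this direct check. If you have only a depleted endpoint, say that it cannot separate clearance from supply.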